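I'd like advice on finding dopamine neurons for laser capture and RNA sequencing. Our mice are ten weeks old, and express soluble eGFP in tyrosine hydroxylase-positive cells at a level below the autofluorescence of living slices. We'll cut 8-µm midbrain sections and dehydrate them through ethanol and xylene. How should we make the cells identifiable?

Before adding a stain, I normally ask whether the existing signal has been written off too soon, since detectable features often withstand rough handling. Even protein blots can react with antibodies against a sugar-bearing lipid, probably because similar sugars on proteins survive the procedure. With bright eGFP, sucrose treatment keeps unfixed brain cells visible after dehydration, sparing their RNA the damage of aldehydes.

That requires a strong signal to begin with, though. Yours is below background in living tissue, so even perfect preservation would leave nothing to aim at.

Use conventional rapid immunolabelling. Freeze the brains fresh, fix sections briefly in cold acetone or ethanol, and stain for tyrosine hydroxylase with short incubations and RNase inhibitor. Then dehydrate, dry and capture promptly, checking RNA quality as you normally would.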